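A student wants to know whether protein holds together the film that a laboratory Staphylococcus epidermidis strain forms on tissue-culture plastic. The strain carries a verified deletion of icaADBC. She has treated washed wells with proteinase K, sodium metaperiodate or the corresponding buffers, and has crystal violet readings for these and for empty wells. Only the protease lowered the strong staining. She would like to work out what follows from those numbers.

Each reading is background plus a signal roughly proportional to attached material. Subtracting background gives T for treated wells and C for buffer wells. The surviving fraction is T/C, so percentage removal is 100 × (1 − T/C).

Removal requires both that a reagent's target supports the film and that the reagent breaks it. A value near zero therefore has two explanations: the target is dispensable, or it survived.

For poly-N-acetylglucosamine (PNAG), survival is possible, since periodate probably opens its rings while leaving the backbone connected. Protease sensitivity cannot decide the matter, because a film may need both polymers. Nor can a positive control, which is a different film. Potential producers therefore need the chain-cutting enzyme dispersin B. Labs disagree on whether periodate misses PNAG, so compare both reagents on your own producers.

Here, the deletion removes PNAG synthesis, which eliminates the second explanation for that polymer. The ordinary inference holds. She should calculate removal from her existing readings and, if the protease effect exceeds replicate scatter, record a protein-dependent, PNAG-independent film.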